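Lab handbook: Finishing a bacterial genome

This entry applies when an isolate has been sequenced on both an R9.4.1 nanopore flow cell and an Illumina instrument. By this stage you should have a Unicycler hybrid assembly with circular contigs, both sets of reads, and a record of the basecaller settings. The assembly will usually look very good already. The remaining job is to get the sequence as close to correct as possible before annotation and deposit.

1. Confirm that Illumina coverage is deep and even. Otherwise, errors introduced in the next step may survive.
2. Run medaka once, with the model matching your basecaller, however good the assembly looks. This is the step that matters most. Long reads probably repair sites, such as repeats, that short reads cannot fix.
3. Keep going, even though errors rise from tens to thousands. Most new ones are homopolymer indels, which short reads readily remove. Never deposit this intermediate, and avoid running Racon on it.
4. Run four rounds of NextPolish with the Illumina reads. Expect a handful of remaining errors, whereas short-read polishing alone leaves several dozen. POLCA also works, but Pilon and ntEdit can leave you worse off than if you had skipped medaka.
5. Make a second version without medaka, and compare only the finished assemblies. Inspect their disagreements using both read sets, especially in repeats and homopolymers. This check matters because the evidence is narrow and may not extend to your species, newer polishers or R10 reads.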